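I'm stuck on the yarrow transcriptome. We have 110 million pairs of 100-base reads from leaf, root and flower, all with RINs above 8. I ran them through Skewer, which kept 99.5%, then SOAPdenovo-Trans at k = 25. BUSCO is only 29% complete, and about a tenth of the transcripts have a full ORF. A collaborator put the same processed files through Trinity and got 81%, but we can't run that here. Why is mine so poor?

The likeliest culprit is trimming too lightly for SOAPdenovo-Trans, which can halve BUSCO recovery at k = 25. Leftover errors or adapters probably disrupt its graph, while Trinity tolerates them. Yarrow's heterozygosity and frequent polyploidy can add fragmentation.

Correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if a quarter disappear. Reassemble at k = 25 and compare BUSCO and full ORFs to confirm the cause. Then try k = 21, or merge assemblies at k = 21, 31, 41, 51 and 61 (127mer build) with EvidentialGene, which may close the gap with Trinity.

Two quick checks could also explain part of the gap:

- Confirm that you scored the .scafSeq file, not .contig, using your collaborator's BUSCO lineage and mode.
- Check for max_rd_len=100, reverse_seq=0 and a realistic avg_ins. Many Ns suggest unfilled gaps breaking ORFs, which -F helps close.

Alternatively, ask for your collaborator's assembly, or run rnaSPAdes with default k-mers, which usually needs less memory than Trinity. If memory is tight, normalise to about 50 times coverage with BBNorm, or use Trinity on a public Galaxy server.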